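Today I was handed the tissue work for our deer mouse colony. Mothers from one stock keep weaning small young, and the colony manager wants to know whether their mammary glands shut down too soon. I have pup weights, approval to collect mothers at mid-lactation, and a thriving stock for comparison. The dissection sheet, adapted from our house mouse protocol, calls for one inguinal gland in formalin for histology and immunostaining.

What could I conclude if that gland came back normal? Only that I had found no involution there. The young draw on every working gland. In laboratory mice, thoracic #3 can be regressing while the routinely collected #4 shows normal markers in the same mother. Support for that is slim, and I don't know whether deer mice vary by position, so I need to look.

I can't simply copy the numbering, because the gland layout differs between species. I'll first map and photograph every pair, noting suckled teats and lost pups. Then I'll take each position as a primary sample, weighed and labeled separately. A shriveled gland must go into the analysis too.

Each gets alveolar and nuclear counts plus pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, once I've checked the antibodies on lactating and post-weaning tissue. I'll compare stocks position by position, with one value per mother at each.

I'm looking for lost alveoli together with more pSTAT3, more cell death and less pSTAT5. If I find that, I'll return to my teat notes, since an abandoned gland regresses anyway.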